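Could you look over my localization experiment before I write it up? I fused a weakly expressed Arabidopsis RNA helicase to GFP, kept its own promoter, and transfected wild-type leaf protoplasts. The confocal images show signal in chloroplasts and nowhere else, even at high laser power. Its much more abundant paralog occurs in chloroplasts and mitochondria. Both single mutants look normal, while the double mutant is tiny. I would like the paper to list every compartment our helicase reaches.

Images like yours arise from a scarce tagged protein in cells full of its untagged paralog. In that background, one location can stay undetectable however far you raise the laser power. The paralog's distribution and the sick double mutant make mitochondria worth testing.

The decisive experiment is to transfect your existing construct into verified paralog-knockout and wild-type protoplasts in parallel. This changes the background while preserving the promoter. Use the healthy single mutant, since stunting complicates interpretation. As a second test, give wild-type cells a UBIQUITIN10-driven version.

Stain mitochondria, include the tagged paralog as a positive control, and set thresholds from dye-only cells of each genotype. After about 24 hours, image with matched settings, exposing for mitochondria. Judge overlap in single optical sections and record the fraction of positive cells per preparation.

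Mitochondrial signal in both tests supports targeting, whereas signal only after overexpression could be mistargeting. List each location with the conditions that revealed it. Evidence for this approach is limited, so seek confirmation in wild-type mitochondrial proteomics.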